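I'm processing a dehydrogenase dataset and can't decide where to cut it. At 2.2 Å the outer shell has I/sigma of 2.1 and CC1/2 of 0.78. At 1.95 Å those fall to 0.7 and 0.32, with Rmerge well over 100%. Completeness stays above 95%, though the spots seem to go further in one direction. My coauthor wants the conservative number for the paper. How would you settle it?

Settle it by paired refinement. I'd expect a cutoff near 2.0 Å, since a CC1/2 of 0.32 usually still carries signal, and Rmerge is no guide here.

- Process to 1.95 Å and run PAIREF from 2.2 Å in 0.05 Å steps, keeping the same free set. Accept shells that improve Rfree when the models are compared at the same resolution.
- Check the directional limits in AIMLESS. If they differ by several tenths of an ångström, try STARANISO and compare maps. If you use it, report spherical and ellipsoidal completeness, and deposit the untruncated data too.

If the extra shells add nothing, use 2.2 Å. Otherwise, keep them and also state that I/sigma falls to about 2 at 2.2 Å, which gives your coauthor the conservative number.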